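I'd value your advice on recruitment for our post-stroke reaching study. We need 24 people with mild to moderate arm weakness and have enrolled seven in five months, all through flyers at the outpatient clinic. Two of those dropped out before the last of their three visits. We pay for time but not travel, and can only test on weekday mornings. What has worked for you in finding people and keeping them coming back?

Your best bet is personal invitations from clinicians, together with paid transport. At the current rate you need at least another year, and with dropout you should plan on about 30 enrolled. I'd submit these changes as one ethics amendment:

1. Ask occupational therapists and physiotherapists to mention the study and get permission for you to call. Give them three simple criteria, visit weekly, and phone referrals within two days.
2. Book and pay for taxis or parking, since many stroke survivors can't drive and depend on someone who works mornings.
3. Approach stroke registries, neighboring labs with consent to recontact, and support groups. A clinician's letter to discharged patients reaches people who never see your flyers.
4. Book all three visits at enrollment, within two or three weeks if the protocol allows. Keep one contact person, call the day before, and pay at each visit.
5. Offer late morning starts, as getting ready can be slow. Even one afternoon or Saturday a month would help, if you can borrow the space.

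Ask the two who left what got in the way, and log how many people are approached, eligible and enrolled. If you aren't reaching three a month after two months, add a second site, or revisit whichever criterion excludes the most people.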